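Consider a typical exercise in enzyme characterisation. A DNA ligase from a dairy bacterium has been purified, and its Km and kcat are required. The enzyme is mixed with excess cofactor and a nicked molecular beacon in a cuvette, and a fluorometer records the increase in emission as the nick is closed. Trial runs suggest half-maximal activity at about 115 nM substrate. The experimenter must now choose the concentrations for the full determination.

The reporter limits the usable range. At high concentrations a beacon may respond late, so the customary extension to tenfold Km risks underestimating both constants. Place most measurements between 10 and 225 nM and fit the Michaelis–Menten equation, recognising that kcat is extrapolated. Treat 300 nM as a poorly established ceiling, and examine a few higher concentrations for delayed rises. Should rates turn downward, assay labelled, quencher-free substrate on a denaturing gel. Invoke substrate inhibition only when early product, calculated as fraction sealed times starting concentration, declines there as well.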